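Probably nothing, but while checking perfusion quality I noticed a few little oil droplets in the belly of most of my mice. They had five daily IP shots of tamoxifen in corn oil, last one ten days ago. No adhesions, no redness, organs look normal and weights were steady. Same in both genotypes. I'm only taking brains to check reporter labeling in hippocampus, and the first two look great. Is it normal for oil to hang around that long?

Yes, that's normal. Corn oil clears slowly from the peritoneal cavity, and droplets often remain for weeks after five daily injections. With steady weights, normal organs and no adhesions or redness, there's nothing to suggest peritonitis, and it's no reason to doubt your hippocampal labeling.

Carry on with the remaining brains. Cloudy fluid, matted organs or weight loss would be worth raising with your vet, but droplets alone only merit a line in your notes.

If you later use this schedule for behavior or inflammatory readouts, allow three to four weeks after the last dose and treat controls identically, since oil and tamoxifen can both have lingering effects.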